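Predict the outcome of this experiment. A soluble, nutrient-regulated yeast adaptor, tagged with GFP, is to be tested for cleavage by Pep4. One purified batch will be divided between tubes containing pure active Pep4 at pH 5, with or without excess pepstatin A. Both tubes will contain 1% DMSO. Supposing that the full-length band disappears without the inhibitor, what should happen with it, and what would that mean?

Model answer. A solvent artifact is the familiar concern, but DMSO is matched. More interesting is the inference from blocking a protease to identifying its substrate, since disabling one activity can disturb others that rely on it. In living yeast, loss of Pep4 can rescue an adaptor without apparent vacuolar entry, possibly by altering nutrient signaling and the adaptor's phosphorylation.

Such an indirect rescue needs cellular machinery, and these tubes contain none. Both also receive identically modified substrate. Pepstatin inhibits aspartic proteases, including Pep4, so the band should persist. That protection can be taken at face value: Pep4 cleaves the fusion directly under these assay conditions.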